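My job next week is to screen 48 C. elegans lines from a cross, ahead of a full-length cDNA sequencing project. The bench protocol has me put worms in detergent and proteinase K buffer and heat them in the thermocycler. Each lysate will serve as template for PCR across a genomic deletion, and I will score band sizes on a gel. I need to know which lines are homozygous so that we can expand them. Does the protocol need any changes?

The heated digestion makes me pause, because it is a bad way to start an RNA preparation from these animals. Worms heated in that buffer and then sheared give degraded RNA, and the yield stays about the same, so measuring concentration does not expose the problem. If I were purifying RNA for the sequencing itself, I would leave out the digestion, chill the worms in RNAlater on dry ice, and bead-mill them in RLT buffer.

But my template is genomic DNA. These lysates only have to show whether a deletion is present, and the state of their RNA has no bearing on that. The sequencing material will come later, from fresh worms of whichever lines we expand. Detergent and proteinase K lysis is the right preparation for genotyping, and milling and RNA columns would add work with no benefit.

I will follow the bench protocol as written, include wild-type, heterozygous and homozygous deletion controls, and expand the lines whose sampled worms show only the deletion band.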